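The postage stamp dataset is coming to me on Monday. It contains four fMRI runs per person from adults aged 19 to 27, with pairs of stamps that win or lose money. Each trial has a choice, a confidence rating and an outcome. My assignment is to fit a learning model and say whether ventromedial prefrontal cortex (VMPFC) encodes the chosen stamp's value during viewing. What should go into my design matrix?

I need confidence beside value. They rise together, and in young adults learning from monetary gains and losses, ratings predict VMPFC activity better. Value alone would give me an effect I couldn't interpret.

I'll z-score both within person and run, across gains and losses, and inspect their collinearity. Both will modulate one viewing regressor, with orthogonalisation off. Using an independent VMPFC mask, I'll fit value with and without confidence, leaving everything else fixed. Then I'll test the joint coefficients against zero and against each other with a paired t-test. Only a surviving value effect earns the words "value beyond rated confidence".

My officemate asks, "How much can you trust that, and what if it doesn't separate them?"

I can trust it to compare predictors, but it cannot reveal what VMPFC computes, since ratings might simply measure subjective value better than my model. If value drops out and confidence is stronger, I'll report better prediction by ratings without excluding value. If neither conclusion is supported, I'll ask for more data before writing a claim.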